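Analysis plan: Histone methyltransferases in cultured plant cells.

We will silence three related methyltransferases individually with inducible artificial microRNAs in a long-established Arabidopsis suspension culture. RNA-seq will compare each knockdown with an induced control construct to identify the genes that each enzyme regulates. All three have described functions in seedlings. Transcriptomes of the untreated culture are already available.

An immediate comparison could report off-target silencing as regulation by an enzyme this culture lacks. Even familiar, published regulators can be missing, as in human HepG2 cells, whose NSD1 transcript level is about 1% of TBP or less. Before committing libraries, we will therefore calculate each target's baseline as parts per million of protein-coding expression, flagging values below roughly 1. We will then test our own culture by RT-qPCR and immunoblot beside expressing seedling tissue. Undetectable targets will be excluded, and their libraries will fund independent microRNAs against the rest.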